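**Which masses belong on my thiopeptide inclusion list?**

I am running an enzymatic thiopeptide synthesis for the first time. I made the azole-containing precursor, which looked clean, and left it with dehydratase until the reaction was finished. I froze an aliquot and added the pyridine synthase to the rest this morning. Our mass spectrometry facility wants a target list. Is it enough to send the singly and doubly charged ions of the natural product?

Send a wider list, because your main product may be lighter than the natural one. What matters most is that the synthase was missing while the dehydratase worked. Ring closure probably limits the time available to slow sites. Without it, serines that normally survive can lose water too, even on a precursor with perfect azoles.

Start by counting the serines left after azole formation, and assume that all of them reacted. Keep threonines in mind as possible further losses. Then use these two equations:

Linear mass = unmodified precursor − (20.026 × azoles) − (18.011 × dehydrations).

Neutral macrocycle mass = linear mass − leader amide − 18.011.

Have your frozen aliquot measured first, since it gives the actual dehydration count. In lactazole, for example, five serines are available and four normally react. Your schedule removes about 90 Da instead of 72 Da, so the main macrocycle is 18 Da light.

List your calculated product, the native product and at least one water on each side of native. At 2+, each water shifts the ion by 9.005. Ask for full scans so that you can extract these with roughly 0.1 m/z windows. Extract the released leader amide as well, and examine ±100 m/z around the quadruply charged precursor for uncyclized intermediates. Request MS/MS to locate any difference, and check a supposed native peak against an authentic standard for both retention and fragmentation.

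If you need the natural compound, merging your last two steps may not help. For lactazole, that reverses the error and leaves the product 18 Da heavy. Instead, start all the enzymes together at 1–2 µM each, with 10 µM compatible glutamyl tRNA, its synthetase, glutamate and Mg-ATP, overnight at 25 °C.

The evidence comes from one pathway, and other pathways or simplified precursors can tolerate staging. Try all three schedules on a small scale before committing your material.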